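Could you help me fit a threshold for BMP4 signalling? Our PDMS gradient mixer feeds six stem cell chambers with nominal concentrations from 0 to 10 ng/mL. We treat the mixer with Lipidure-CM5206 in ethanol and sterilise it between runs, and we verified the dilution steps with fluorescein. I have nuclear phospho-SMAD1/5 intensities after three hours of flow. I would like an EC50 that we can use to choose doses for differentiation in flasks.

Establish the delivered doses before fitting. Lipidure applied from ethanol may leave PDMS practically unblocked, and fluorescein cannot reveal protein loss. If the mixer retains BMP4, your EC50 will come out too high.

1. Assay BMP4 in the feed and at each mixer outlet by ELISA, using your usual flow and timing.
2. Coat fresh, bonded mixers with 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform, or about 143 mg in 2 mL plus 18 mL. This is the decisive change, probably because swollen PDMS traps the polymer as it shrinks. Use a hood and glass or PTFE equipment, establish a safe contact time on a spare, and keep the solution out of the cell chambers.
3. Vent and vacuum-dry to constant mass and original dimensions, since leftover chloroform harms cells. Sterilise and rinse. The blocking can withstand heat sterilisation and ethanol washing.
4. Measure recovery again, because the evidence covers albumin only. Matrix in the chambers may also bind BMP4.
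5. Repeat the stimulation and fit response = baseline + amplitude × Cⁿ/(EC50ⁿ + Cⁿ), where C is the measured concentration and n is the Hill coefficient.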